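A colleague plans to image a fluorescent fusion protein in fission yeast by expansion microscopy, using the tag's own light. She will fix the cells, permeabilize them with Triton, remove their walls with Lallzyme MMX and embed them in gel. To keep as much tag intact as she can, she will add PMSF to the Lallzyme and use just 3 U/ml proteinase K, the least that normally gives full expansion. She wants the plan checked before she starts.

The PMSF should come out. With proteinase K this low, adding it during wall removal leaves some cells unexpanded, some distorted and others enlarged only two- to threefold, where she needs a uniform fivefold. Her minimum dose holds only for the wall treatment with which it was established.

She should use uninhibited Lallzyme for two hours at 30°C, at a concentration established for her lot. After gelation, she should digest for 30 minutes at 37°C with 3 U/ml proteinase K, checking its activity by tyrosine release from casein. Even a new bottle can be a third weaker than labeled, and underdosing spoils expansion in the same way.

There are better places to save fluorescence. She can drop the early permeabilization, which can cost about a third of the signal depending on the fusion, while keeping 0.2% Triton in the proteinase K buffer. Once that works, 0.05% fresh glutathione during gelation offers a small, variable bonus.

I would approve the plan with PMSF and early Triton removed, and with proteinase K retitrated after any change to wall digestion.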